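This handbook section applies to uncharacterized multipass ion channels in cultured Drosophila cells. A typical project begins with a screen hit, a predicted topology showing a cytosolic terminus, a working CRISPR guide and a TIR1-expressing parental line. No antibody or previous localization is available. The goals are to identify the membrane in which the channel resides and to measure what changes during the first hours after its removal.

Make two knock-ins, using a small epitope alone to locate the channel and a degron plus that epitope to remove it.

1. Keep the guide, homology arms, linker, untranslated region and parental stock identical, so that differences can be traced to the cassette.
2. Determine residence by co-staining the epitope-only cells with organelle markers. Even a terminus that accepts a 1–4 kDa tag may traffic poorly with a degron attached.
3. Stain untreated degron cells in the same session, including ER and Golgi markers. Growth cannot replace this check, since a little correctly delivered channel may be sufficient.
4. Divide background-subtracted signal in each marker mask by the cell's total. Look for a shift between constructs that exceeds the spread among clones.
5. Where patterns conflict, prefer the smaller tag pending a test at another position, because it too could mislead.
6. Deplete with a misplaced fusion only if untreated cells behave normally, degradation is efficient and a degron-free copy rescues. Verify the phenotype by RNAi.

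Support for this precaution comes from a single protein. Step 4 shows whether yours is affected.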